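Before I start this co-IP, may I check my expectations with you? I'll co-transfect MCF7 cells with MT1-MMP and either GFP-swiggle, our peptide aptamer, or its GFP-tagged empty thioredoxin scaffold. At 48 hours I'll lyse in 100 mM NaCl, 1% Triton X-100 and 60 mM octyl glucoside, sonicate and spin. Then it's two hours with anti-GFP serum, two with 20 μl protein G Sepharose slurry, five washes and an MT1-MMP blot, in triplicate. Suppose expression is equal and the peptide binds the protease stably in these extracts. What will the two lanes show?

Let's follow the complex from lysate to blot. Anti-GFP captures both baits, and we are assuming that swiggle holds the protease stably in this buffer, so it should stay bound through five washes in comparable conditions.

Could MT1-MMP come down with the empty scaffold too? As a membrane protein, it could travel in incompletely dissolved rafts and stick to the beads. However, 60 mM octyl glucoside is well above its micelle-forming concentration and, with Triton, dissolves those membranes effectively. After sonication, clearing and five washes, we would expect too little carryover to rival a stable interaction.

Next we have the antibody itself. Its heavy chain runs near 50 to 55 kDa, fairly close to MT1-MMP at roughly 60 to 65 kDa. If our secondary recognizes the precipitating antibody, we will see that chain in both lanes. It would need to smear upward substantially to hide the protease, and a well-resolved gel with an input lane normally separates them. If the two antibodies come from the same species, a secondary specific for native IgG avoids the nuisance.

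So we expect a clear MT1-MMP band around 60 kDa in the GFP-swiggle lane, possibly a doublet of precursor and mature enzyme, and little or none in the empty-scaffold lane. Any heavy-chain signal should be similar in both. With equal expression, that difference shows that MT1-MMP associates with the aptamer through its inserted peptide in these extracts.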